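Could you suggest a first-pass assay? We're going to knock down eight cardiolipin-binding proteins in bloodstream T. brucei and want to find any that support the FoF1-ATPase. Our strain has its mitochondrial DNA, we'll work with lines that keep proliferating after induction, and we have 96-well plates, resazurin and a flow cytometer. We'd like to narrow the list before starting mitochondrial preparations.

By choosing lines that proliferate, you are looking for incomplete damage in a system that still does its job. When the job takes only a small share of capacity, performance says little about what has been lost. Platelets with partly inhibited myosin motors, for example, look normal while pulling feebly, probably because their shape needs little motor activity.

Your cytometer would tempt you towards the equivalent of shape, namely TMRE staining for membrane potential. That can stay unchanged after more than 90% of an ATPase subunit is gone, so you could cross off your best candidates.

Use the plates to measure sensitivity to carboxyatractyloside, which shuts the ADP/ATP carrier through which the enzyme gets its ATP. Although only a few lines support this, expect a strong subunit knockdown to cut its EC50 to a tenth or less. The same depletion only roughly halves the EC50 of oligomycin, although that drug hits the enzyme itself. Pilot the top dose, as intact cells need millimolar amounts. Induce for about four days, then put induced and uninduced cells on one plate with ten threefold dilutions and separate drug-free wells. Take forward lines whose EC50 ratio exceeds parental variation, and blot for the carrier as well as assembled ATPase, since a defect in either could score.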